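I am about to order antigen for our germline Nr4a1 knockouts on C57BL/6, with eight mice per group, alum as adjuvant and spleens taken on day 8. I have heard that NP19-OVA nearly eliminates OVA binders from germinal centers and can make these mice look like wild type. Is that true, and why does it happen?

Yes. OVA binders stay under roughly 2% of germinal center B cells, and the knockout's tendency to exaggerate dominance is hidden. As for why NP wins so heavily, I think closely packed haptens most likely give NP-specific cells greater avidity, and perhaps they also block parts of OVA.

The phenotype appears once both populations are well represented. Knockouts lean further toward NP than controls with NP9-OVA, and further toward OVA with NP3-OVA. Buy those two, stain for both specificities and compare their ratio between genotypes under each.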